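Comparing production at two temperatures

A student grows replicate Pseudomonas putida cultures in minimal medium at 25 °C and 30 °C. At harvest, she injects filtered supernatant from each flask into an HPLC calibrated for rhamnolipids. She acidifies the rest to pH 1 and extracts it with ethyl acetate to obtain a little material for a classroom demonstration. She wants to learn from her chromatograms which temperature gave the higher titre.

Titres can be understated when they are derived from an extract, because an unsuitable pH promotes an interphase that appears to retain product between the water and the solvent. These chromatograms, however, came directly from supernatant sampled before any acid or solvent was added. Losses in the later extraction cannot affect them.

The standard calculation therefore applies. Convert peak areas to concentrations with the calibration curve, allow for any dilution, and compare the two means with a confidence interval based on the replicate flasks. No correction for extraction recovery is needed.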